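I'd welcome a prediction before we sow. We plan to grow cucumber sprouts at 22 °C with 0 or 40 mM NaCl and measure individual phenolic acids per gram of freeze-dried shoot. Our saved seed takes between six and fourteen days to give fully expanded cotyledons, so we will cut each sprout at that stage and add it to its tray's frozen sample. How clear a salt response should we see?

The usual objection is that salt changes water content, but reporting by dry mass deals with that.

I am more interested in your combining individuals that took very different times to reach the endpoint. If they react differently, the weak responders drag the average toward no effect, and any opposite responders drag it further. Reaction time researchers face this when they swap a learned sequence for a new one: people adapt quickly, so averaging early and later responses probably understates the initial disruption.

Your quick and slow sprouts may be similarly unlike. If so, a sharp response in one group will look like a slight response throughout. Salt could also move more sprouts into the slow group, changing the average without changing either group's chemistry.

In melon, sprouts reaching the same stage a week apart can differ in phenolics more than salt treatments like yours do, and can respond differently. For cucumber that is only a suspicion, so test it. Germinate about 200 seeds to define early and late windows, then run a pilot with and without salt, picking daily into those windows. Weigh and extract each tray's cohorts separately, and fit salt, cohort and their interaction, with tray as a random effect. Pool in later work only if both composition and response prove similar. Otherwise, keep cohort as a factor.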